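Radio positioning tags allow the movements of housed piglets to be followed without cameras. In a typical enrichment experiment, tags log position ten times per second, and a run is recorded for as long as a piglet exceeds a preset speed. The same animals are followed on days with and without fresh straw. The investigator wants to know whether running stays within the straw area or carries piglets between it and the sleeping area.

A tally of the areas touched during recorded runs would undercount crossings. The speed rule can discard the slow departure and arrival, so a trip from bed to straw may appear to be play within the straw.

Merge fragments of single movements, and measure run counts, speeds and durations. Then extract positions from one second before each run to one second after it. Classify both the original run and this longer path as straw, bed, both or neither. For each version, compare conditions using predicted probabilities from a multinomial model that allows for repeated observations of piglets and pens. Report both, but base statements about travel on the longer paths, reading direction from the order of visits.

The one-second margin is not established for pigs. Adjust it to where run-aligned speed returns to baseline, verify it with sample video, and try half and double. Because longer paths touch more areas anyway, compare equally long non-running periods matched for piglet, condition and starting area, and flag overlaps with neighboring runs.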